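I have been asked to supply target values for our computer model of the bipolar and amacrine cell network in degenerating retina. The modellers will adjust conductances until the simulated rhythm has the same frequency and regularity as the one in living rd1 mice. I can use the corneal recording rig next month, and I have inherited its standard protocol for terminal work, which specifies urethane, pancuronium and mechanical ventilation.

The urethane in that protocol catches my eye. It slows the rd1 rhythm to about 7-8 Hz and shrinks the peak's width to roughly 1 Hz, so we would be tuning conductances to reproduce a drug effect. I will substitute ketamine/xylazine, which gives 10-15 Hz, consistent with isolated retina, and a width near 5 Hz. Paralysis and ventilation do not cause the shift and can stay, provided I establish top-ups in unparalysed mice and monitor heart rate throughout. Evidence is thin and includes no awake animals, so I will give the modellers ranges.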